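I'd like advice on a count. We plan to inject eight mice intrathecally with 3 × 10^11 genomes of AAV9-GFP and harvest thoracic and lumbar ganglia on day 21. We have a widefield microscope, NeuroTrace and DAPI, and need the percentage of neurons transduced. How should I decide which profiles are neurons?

Be wary of defining treated cells by any single signal, since impaired cells may stop displaying it. Probes for T cell receptors can undercount impaired cells in tumors, probably because they bind those cells poorly. For you, relying on NeuroTrace alone could drop the heaviest expressers, understating delivery and concealing injury.

With your dose and route, some very green neurons lack NeuroTrace, and others are replaced by satellite cell nodules. Start with blinded NeuroTrace outlines, then search GFP for missed cells with neuronal shape and a DAPI-stained nucleus. Add those positives to both your positive and total counts, and report the figure before and after. Finally, score adjacent hematoxylin and eosin sections blind, and if there are lesions, call your result the percentage of surviving neurons.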